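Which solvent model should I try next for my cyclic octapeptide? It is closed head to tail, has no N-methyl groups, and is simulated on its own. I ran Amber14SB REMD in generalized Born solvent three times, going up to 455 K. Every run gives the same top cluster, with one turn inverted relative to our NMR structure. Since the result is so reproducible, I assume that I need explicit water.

Raise your top temperature first, keeping the solvent and force field unchanged, until that turn's ψ angles repeatedly flip both ways. They may have to move together, and all three runs could be stuck behind that barrier even at 455 K. If the cluster fades at 300 K, suspect trapping. Then try simulated tempering and, separately, Amber96 ψ parameters. Blame the model only if the inverted turn still wins despite reversible crossings.

For a prediction, pool equal frame counts from both samplers under Amber96 and Amber14SB, and take the largest cluster. Wrong folds tend to vary while the native one recurs.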